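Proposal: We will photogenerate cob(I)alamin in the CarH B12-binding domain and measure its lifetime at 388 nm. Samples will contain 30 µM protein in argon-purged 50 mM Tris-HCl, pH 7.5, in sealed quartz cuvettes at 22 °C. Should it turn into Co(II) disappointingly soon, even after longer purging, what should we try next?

Review: One ingredient outnumbers the protein more than a thousandfold and never changes. At such an excess, feeble side chemistry can govern a rate. Sorbitol, added to lymph vessels merely to set osmolarity, slows their contractions, possibly through its metabolism.

Your unexamined ingredient is Tris, and you risk blaming the protein or the seals for its effect. CarH-bound Co(I) decays faster in Tris than in phosphate, for reasons still unsettled. Exchange thoroughly into 50 mM sodium phosphate with 100 mM NaCl, pH 7.5. Run Tris alongside, matching pH, ionic strength, temperature, degassing and illumination. Follow Co(II) growth at 475 nm too, and report each lifetime with its buffer, treating even the phosphate value as a lower bound.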